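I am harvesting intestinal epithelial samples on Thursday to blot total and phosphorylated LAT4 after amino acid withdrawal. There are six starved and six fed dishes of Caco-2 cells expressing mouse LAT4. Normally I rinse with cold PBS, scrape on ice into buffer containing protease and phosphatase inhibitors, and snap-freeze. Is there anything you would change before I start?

Go ahead and scrape. Scraping endangers LAT4 when mucosa comes from an animal's intestine, where ruptured cells probably mix with mucus and digestive proteases. That tissue needs thorough washing and villus release in cold EDTA before lysis. Your cells grew in dishes, with no gut contents or pancreatic secretions, so the longer isolation offers no benefit.

Keep your cold rinse and fresh inhibitors, harvest starved and fed dishes alternately, and freeze promptly. Load equal protein, normalize each blot to its own actin, and divide the phosphorylated signal by the total.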